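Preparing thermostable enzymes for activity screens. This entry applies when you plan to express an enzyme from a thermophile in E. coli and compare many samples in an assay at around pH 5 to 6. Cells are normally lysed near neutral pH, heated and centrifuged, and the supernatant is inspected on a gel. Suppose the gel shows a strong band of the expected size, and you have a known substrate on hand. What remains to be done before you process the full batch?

The usual practice is to approve the batch from that gel, but the gel shows solubility only in the preparation buffer. A heat-enriched preparation can largely precipitate on acidification and spoil a screen. This is known from a passing observation on Sulfolobus acidocaldarius geranylgeranyl reductase at pH 5.5. Heat damage and co-precipitation with host material are possible explanations, but neither is established.

For that reductase, use His-tagged enzyme purified on cobalt resin without heating, which stays soluble and active at pH 5.5. For other enzymes, assume neither the failure nor the remedy, and spend a few hours on these steps.

1. Clarify an aliquot of the heated preparation and divide it in two. Removing old debris ensures that any later pellet is new.
2. Bring one half to the final assay buffer and pH. Match the real mixture closely, because salt and other components also affect solubility.
3. Dilute the other half equally at the preparation pH. This control reveals losses that occur without acid.
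4. Hold both for the assay time at the assay temperature, since precipitation may be slow.
5. Centrifuge, and compare equivalent portions of supernatants and pellets by SDS-PAGE. Cloudiness alone cannot tell you whether the enzyme has come down.
6. Assay the acidified supernatant on the known substrate, because soluble enzyme is not necessarily active.

Then choose the preparation.

- If the enzyme remains soluble and active, keep heat enrichment and spin out any host precipitate.
- If it pellets only in acid, try unheated metal-affinity purification, which needs a His tag and resin. Desalt any imidazole eluate, since imidazole resists acidification. Repeat the check and switch if the enzyme stays soluble.
- If the affinity preparation also pellets, or the neutral control does, change the pH, salt or enzyme concentration, and check again before committing the batch.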